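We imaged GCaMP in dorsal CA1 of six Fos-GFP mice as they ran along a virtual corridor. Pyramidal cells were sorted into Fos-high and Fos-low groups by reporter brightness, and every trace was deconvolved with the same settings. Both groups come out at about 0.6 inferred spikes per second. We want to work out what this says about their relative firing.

The groups differ in Fos induction, and in slices, induced CA1 pyramidal cells give smaller calcium transients per spike despite similar kinetics and intrinsic electrophysiology.

If spikes sum linearly, integrated ΔF/F per second is S = r × a, where r is firing rate and a is integrated signal per spike. Therefore r_high/r_low = (S_high/S_low)/g, where g = a_high/a_low.

Shared settings assume g = 1. With g probably lower, your tie suggests that Fos-high cells fire more, or in a different pattern. The slice evidence is limited, so measure g by imaging both groups while triggering known spike counts.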